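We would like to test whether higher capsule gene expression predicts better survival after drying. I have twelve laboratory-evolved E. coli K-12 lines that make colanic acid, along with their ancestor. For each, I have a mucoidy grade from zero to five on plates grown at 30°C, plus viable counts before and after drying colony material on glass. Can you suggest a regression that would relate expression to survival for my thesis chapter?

Most people would begin by regressing log survival on mucoidy grade, but that cannot answer your question. The grade may largely track polymer release. Lines with high expression and anchored capsule could land at the wrong end of your axis, flattening or even reversing the slope.

Build a measured predictor first. Culture every line in the medium and at the temperature used for your plates, taking exponential and stationary samples. Centrifuge a trial 1 ml for 10 minutes at 3,300 × g and compare mid-depth turbidity with the initial reading. Wherever cells remain suspended, prepare RNA from unspun culture so that they are represented.

Quantify wza by RT-qPCR, with rprA to corroborate Rcs activity. Calculate ΔCt as wza Ct minus 16S Ct, then subtract the ancestor's ΔCt to obtain ΔΔCt. Regress log surviving fraction on −ΔΔCt for each phase, using one point per line.

The mismatch with appearance rests on limited evidence, so plot your grades against expression too. State that expression came from broth and survival from colonies.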